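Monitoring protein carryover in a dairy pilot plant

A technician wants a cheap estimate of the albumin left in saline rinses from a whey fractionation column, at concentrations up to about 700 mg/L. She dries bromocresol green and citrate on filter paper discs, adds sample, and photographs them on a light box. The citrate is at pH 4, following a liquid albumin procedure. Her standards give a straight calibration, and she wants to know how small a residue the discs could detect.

The telling detail is that a pH chosen for a liquid has been carried over to dried reagents. On paper this can cost half to two-thirds of the attainable slope, even with a straight calibration. The cause is unsettled, but the wet spot's pH need not match the stock's.

Start instead with 2.5 mM dye in 10 mM citrate at pH 5. Run triplicate calibrations at pH 4, 5 and 6 in one session, reading the red channel after 15 minutes. Compare slope, linear range and detection limit, which is 3.3 times the intercept's standard deviation divided by the slope magnitude. A greener blank is no reason for rejection. At pH 6 the line may be steeper but miss the low concentrations that matter in rinses.

Next vary the citrate strength, since excess buffer can flatten or bend the response, and recheck pH after large changes. Compare standards in saline and in protein-free rinse, then confirm with spiked samples. The evidence behind these settings is narrow, so let the local calibrations decide.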